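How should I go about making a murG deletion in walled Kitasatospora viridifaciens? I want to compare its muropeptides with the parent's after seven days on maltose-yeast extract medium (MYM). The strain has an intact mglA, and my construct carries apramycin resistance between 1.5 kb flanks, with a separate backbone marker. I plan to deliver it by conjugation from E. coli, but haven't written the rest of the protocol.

Best answer: Your experiment fixes the medium for the final comparison, and it would be natural to let that fix the medium for strain construction too. Keep the two decisions apart. Where a mutant can live once established isn't always where it can first be recovered, even if another enzyme covers the missing function.

MglA can substitute for MurG here, yet selection on MYM fails to give the deletion. You could lose months to a gene that merely looks essential. The reason is unknown, and the evidence is qualitative, but there is a working route: select on high-sucrose LPMA, and use MYM only afterwards.

Make LPMA with 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. After autoclaving, add magnesium chloride to 25 mM and horse serum to 5%. As a starting schedule, plate at 30°C and overlay after about 20 hours with apramycin at 50 µg/mL, plus nalidixic acid against the donor. Expect to wait a week or two.

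Restreak and screen on LPMA as well, looking for apramycin-resistant colonies that have lost the backbone marker. Once sensitive PCR shows no intact murG, transfer them promptly to MYM, where they grow and sporulate normally, and start your seven-day cultures.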